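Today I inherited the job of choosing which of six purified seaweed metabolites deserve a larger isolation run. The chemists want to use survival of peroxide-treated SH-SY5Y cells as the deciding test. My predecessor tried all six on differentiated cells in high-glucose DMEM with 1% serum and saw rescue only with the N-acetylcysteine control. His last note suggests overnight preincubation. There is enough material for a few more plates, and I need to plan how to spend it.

Before spending anything on timing, I should vary the medium. Low-serum DMEM can hide protection that shows up in Neurobasal with no preincubation at all. N-acetylcysteine is effective in both, so his control could pass while a useful metabolite went unnoticed.

1. I'll differentiate the cells for six days with 10 µM retinoic acid.
2. The day before dosing, I'll move half into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. The others get high-glucose DMEM with 1% serum. This step matters most, and if material only covers one arm, I'll choose Neurobasal.
3. I'll titrate peroxide in each medium, expecting a given dose to cause roughly twice the loss in Neurobasal. I need doses giving matched injury, because heavier damage leaves more room for rescue.
4. I'll check each metabolite's toxicity in both media, and again if we use undifferentiated cells, since a tolerated dose may not transfer.
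5. Metabolites and peroxide will go on together for 24 hours. Protective windows are narrow, so I'll space concentrations closely. My controls will be 1 mM N-acetylcysteine and 5 µM carnosic acid, the latter because it responds to the medium.
6. I'll read WST-1 and LDH, with cell-free wells to catch interference. Within each medium, percent protection is 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone). I'll report confidence intervals and test the compound-by-medium interaction, since significance in just one arm doesn't establish a difference.

Should carnosic acid fail in Neurobasal, I'll check its stock and the injury level before believing any negatives. Meanwhile, the old results get labeled "no protection detected in this medium at this injury level."

I mustn't oversell this. Support comes from one laboratory and one compound, the cause is unknown, and Neurobasal misses some protectants too. Nor is it proven to predict animal results better. My recommendation will cover only these cells, these media and peroxide.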